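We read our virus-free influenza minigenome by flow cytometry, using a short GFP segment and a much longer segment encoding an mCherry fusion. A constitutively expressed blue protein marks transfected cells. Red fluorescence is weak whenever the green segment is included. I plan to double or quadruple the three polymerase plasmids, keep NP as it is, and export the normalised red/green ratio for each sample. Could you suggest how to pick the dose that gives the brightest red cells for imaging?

Add samples in which NP rises in proportion with polymerase, and choose by red intensity in cells given both segments. Polymerase alone can dim the long reporter even while the normalised ratio improves, whichever instrument reads it.

At each dose, compare baseline, extra NP, extra polymerase and both, holding total DNA constant. Run red only, green only and the combination in replicate, with fixed detector settings. Gate on blue cells, since gating on red would hide those that have dimmed, and subtract autofluorescence from the mean intensities.

Divide each intensity by its baseline counterpart. Separately, calculate R = (red combined / green combined) / (red only / green only), where values below one favour green. If R rises, check whether the red-only signal fell, and disregard R when red approaches background. Dim samples with normal blue fluorescence and consistent replicates are probably real results.

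The benefit of raising both components comes from limited luciferase evidence, so confirm it with your constructs. Adopt a dose only when the combined samples are reproducibly brighter in red.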